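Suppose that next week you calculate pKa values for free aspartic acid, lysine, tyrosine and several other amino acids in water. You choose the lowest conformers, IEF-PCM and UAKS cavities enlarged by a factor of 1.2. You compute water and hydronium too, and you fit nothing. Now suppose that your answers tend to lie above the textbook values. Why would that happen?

You would be seeing the normal behaviour of that combination. It averages about two units high, and without a fitted offset the whole bias lands in your answer. We also know how to reduce it. The older D-PCM removes most of it and lowers root-mean-square error by something like 0.5–1 unit, but only if you explicitly compensate for escaped charge, the part of the electron density that lies outside the cavity.

It is tempting to conclude that escaped charge caused the trouble, and it may have. But IEF-PCM already carries its own correction for it, and D-PCM's compensation could just be cancelling an offset from the empirical radii and the reference. Better agreement with the textbook cannot separate those explanations. So keep the settings together.

First, optimize each species with IEF-PCM and `6-31+G*`. Second, run a Gaussian 09 single point with `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`. Third, and please underline this, write `ICOMP=4` in the additional PCM section. That turns on the compensation. Beside it go `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`.

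M06-2X serves well, with either `6-311++G**` or `6-31++G**`. Paying for `6-311++G(2df,2pd)` usually buys you a larger error. Leave ωB97X-D alone, because with that functional compensated D-PCM loses to IEF-PCM.

Fourth, give water and hydronium exactly the same treatment. Finally, add the free energies of conjugate base and hydronium, subtract those of acid and water, divide by 2.303RT, and take off 1.74 for bulk water.

You will still miss by around two units, and by more for side chains. Your tyrosine will stay high, as would arginine. Remember too that this result belongs to free amino acids in water with this cavity. Scale UAKS by 1.1 with a van der Waals surface, and IEF-PCM runs about eight units low. Under other conditions, you would first try both models on close analogues with known values. For next week's calculation, use compensated D-PCM.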